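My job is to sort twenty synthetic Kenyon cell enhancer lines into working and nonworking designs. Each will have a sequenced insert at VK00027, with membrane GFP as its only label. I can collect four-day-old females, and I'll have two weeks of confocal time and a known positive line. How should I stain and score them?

The bright lines will be easy. The others ask me to conclude something from a blank, and a blank is informative only if whatever should have made the signal is present. Otherwise I'm recording the loss of the source as the failure of the switch.

A line with missing or altered Kenyon cells would land in my nonworking pile, whatever its enhancer can do. Sequence, insertion site and the positive line tell me nothing about that line's cells.

I therefore need a marker that owes nothing to the transgene. I'll combine mouse anti-Dachshund and rabbit anti-GFP, with well-separated fluorophores, on about ten brains per line, and take complete stacks of the Kenyon cell clusters. And I'll make three piles. GFP in marked cells is active, normal Dachshund without GFP is no detectable activity, and neither signal is inconclusive.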